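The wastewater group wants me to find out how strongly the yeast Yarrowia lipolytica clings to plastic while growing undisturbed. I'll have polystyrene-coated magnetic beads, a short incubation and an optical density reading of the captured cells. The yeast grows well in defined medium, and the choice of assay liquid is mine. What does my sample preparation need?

A bead adhesion reading can reflect how the cells were harvested as well as how they grew. In Saccharomyces cerevisiae displaying Als5p, pelleting once and resuspending gently increases initial adhesion and aggregation about 1.7-fold, even in the original medium. Whether Yarrowia responds that way is unsettled, so I'll treat a spin as a possible influence.

That argues against my reflex of washing everything first. If all my tubes went through the centrifuge, they could agree beautifully and still misrepresent the growing culture. A slower spin, a filter or a rest afterward are untested substitutes, so I won't rely on them.

Since I can choose the liquid, avoiding the issue costs almost nothing. I would only need a comparison of spun and untouched aliquots if I had a reason to keep the spin, and I have none.

I'll buffer the defined medium, grow two independent cultures and gently pipette three aliquots from each. The beads will go directly into those aliquots for a fixed ten-minute shake, and that result will go to the wastewater group as the baseline.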